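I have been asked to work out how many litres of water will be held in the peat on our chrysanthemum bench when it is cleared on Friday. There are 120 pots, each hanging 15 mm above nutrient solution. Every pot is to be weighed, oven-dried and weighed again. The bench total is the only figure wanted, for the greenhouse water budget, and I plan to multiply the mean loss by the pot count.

My first thought is that these pots may differ a great deal. Suspended chrysanthemum pots can hold under 30% water by volume when newly transplanted and over 70% where roots form a bundle down to the solution. If I had to describe the conditions around individual plants, I would inspect the roots in place and report pots separately by their connection. I would also care about the mix if I were estimating the bench from a few convenient pots.

But every pot is going on the balance, and all I need is the sum. The mean multiplied by the count equals that sum however the water is distributed. A soaked pot contributes its full amount, and so does a nearly dry one. Splitting them into classes and adding the classes back together would return the same number.

So this is what I will do on Friday.

1. I will label and weigh a drying tray for each of the 120 pots.
2. I will cut off each shoot and the hanging roots, then move the pot straight into its tray without dipping or squeezing it. Anything that drains from the peat will stay in the tray and be counted.
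3. I will weigh each loaded tray promptly, so that little evaporates beforehand.
4. I will dry them all to constant weight and weigh them again on the same balance.
5. I will subtract each dry weight from its wet weight and check that I have 120 differences, with none missing or entered twice.
6. I will take the mean loss in grams, multiply by 120 and divide by 1,000 to get litres, since a gram of water occupies about a millilitre.

One mean does this job. I will enter the resulting total in the water budget with the date and the number of pots.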